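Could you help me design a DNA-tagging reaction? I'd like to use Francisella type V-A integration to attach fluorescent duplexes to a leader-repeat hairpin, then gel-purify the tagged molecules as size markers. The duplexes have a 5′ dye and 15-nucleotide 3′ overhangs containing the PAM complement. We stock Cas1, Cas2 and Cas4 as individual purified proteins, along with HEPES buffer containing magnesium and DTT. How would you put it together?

Your starting material has to be prepared by one enzyme before another can use it. In any such sequence, ask whether the second enzyme lets the first do its job, because otherwise a single pot stalls with the starting material untouched.

For you, Cas4 prepares the duplex by shortening its overhangs, and Cas1 with Cas2 attaches it. Some type I systems would encourage you to combine them, since Cas1 activates their Cas4. With your separate proteins, however, Cas1 abolishes Cas4 cleavage, possibly through direct binding or by protecting the DNA. Pooling them would leave you no detectable tagged hairpin to cut out.

Give Cas4 the duplex to itself. Use about 5 µM enzyme with 10 nM DNA for 30 minutes at 18 °C, as nanomolar enzyme is unlikely to suffice. Run a small titration and time course beforehand, choosing conditions that shorten the duplex without consuming it. Only after trimming should you add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. Allow 30 minutes at 30 °C, then stop with EDTA and proteinase K before loading.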